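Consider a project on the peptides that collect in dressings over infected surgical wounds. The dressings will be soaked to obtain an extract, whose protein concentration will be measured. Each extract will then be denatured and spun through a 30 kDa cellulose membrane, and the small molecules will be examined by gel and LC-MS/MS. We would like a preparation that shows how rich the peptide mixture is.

A band appears only when enough peptide reaches the filtrate. That amount reflects the starting material, the input and the preparation, so a faint lane cannot be blamed on the dressing alone.

Preparation matters in sterile acute wound fluid, where 6 M urea gives fewer bands and identifications than urea with 0.05% RapiGest. RapiGest extraction also works on dressing extracts, which makes it the starting choice, although its margin over plain urea is unproven there.

Next fix the input, since soaking dilutes dressings unequally. Use 280 µg of protein in 100 µL, or 2.8 mg/mL. Adding 300 µL of fresh 8 M urea in 10 mM Tris, pH 7.4, gives 6 M. Include RapiGest at 0.05% of the total.

Incubate for 30 minutes at room temperature, spin through a rinsed filter at 10,000 g for 30 minutes, and pool with a 100 µL buffer wash. Silver-stain a Tricine gel, and acidify and desalt another portion for LC-MS/MS. Include one urea-only aliquot to check the gain, and judge richness from the RapiGest filtrates.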